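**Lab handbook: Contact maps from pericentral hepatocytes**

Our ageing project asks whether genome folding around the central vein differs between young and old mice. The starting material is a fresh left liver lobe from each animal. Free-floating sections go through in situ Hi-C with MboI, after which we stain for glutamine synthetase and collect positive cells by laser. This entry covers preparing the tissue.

Contact reads arise when MboI enters tissue and cuts chromatin, and neighbouring ends are ligated.

1. Fix small blocks in 1% paraformaldehyde for 4 h at 17°C, then quench with glycine. This lets thin sections withstand an hour in 1.2% SDS at 65°C.
2. **Section at 8–10 µm.** Slices of 50–100 µm are easier to handle, but digestion is poor above about 10 µm.
3. Confirm on a gel that MboI shortens the DNA, because this limit is established only narrowly. Micrococcal nuclease cannot substitute, since it also digests thicker sections.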